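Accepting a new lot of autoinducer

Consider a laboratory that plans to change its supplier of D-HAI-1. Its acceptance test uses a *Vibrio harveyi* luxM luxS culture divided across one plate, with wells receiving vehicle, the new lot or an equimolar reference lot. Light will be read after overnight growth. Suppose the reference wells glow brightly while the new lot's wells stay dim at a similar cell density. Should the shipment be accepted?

Hold the shipment back and repeat the comparison with a freshly prepared solution. The straightforward interpretation, that something is wrong with the new material or its preparation, is the right one.

Dim wells are ambiguous when HAI-1 has not been shown to induce light unaided under the assay conditions. During mid-exponential growth, for example, one luxM luxS strain makes very little light with sound HAI-1, whose activity shows up as an approximate doubling of the response to low AI-2. Because findings are not uniform across laboratories, each assay needs its own evidence of what HAI-1 can do.

Here the reference lot provides that evidence. It lights up the same cells in the same medium at the same moment, so HAI-1 alone is sufficient, and wells supplemented with AI-2 are unnecessary.

Confirm the isomer and purity on the certificate of analysis, recheck the dilution arithmetic, and run matched dilution series of both lots with equal solvent. If the new lot remains clearly weaker, reject it and request a replacement.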